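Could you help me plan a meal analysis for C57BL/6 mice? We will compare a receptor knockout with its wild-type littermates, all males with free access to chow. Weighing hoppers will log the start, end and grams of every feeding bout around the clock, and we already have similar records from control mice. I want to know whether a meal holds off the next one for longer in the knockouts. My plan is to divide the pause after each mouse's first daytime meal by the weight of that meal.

A hopper log arises from an animal adding food to its gut in bouts while the gut empties in between. In freely fed male Wistar rats on chow in the light phase, fullness calculated from those bouts predicts the next wait better than your measure, the satiety ratio, though with wide scatter. That advantage isn't established in mice. If it carries over, your ratio could misjudge a genotype that eats different-sized meals, so test the options on your controls first.

1. Fix the emptying constant k. The rat value is 0.00055 in grams and seconds, but measure emptying in your mice. If x grams clear in T seconds, k = 2√x/T.
2. Begin each record at zero after a long pause. For every bout, calculate x_start = max(0, √x_previous_end − k × gap/2)² and x_end = x_start + grams eaten. The gap is the time since eating stopped.
3. Take the freely fed, light-phase control meals and set some whole animals aside.
4. In the rest, calculate the ratio, which predicts a wait when multiplied by meal size. Also fit two lines with intercepts to all meals, one predicting the interval from meal size and one from fullness at meal end.
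5. Compare prediction errors in the reserved mice, including the error from simply guessing the mean interval.

If nothing beats that guess, report intervals and meal sizes separately. Otherwise, keep the ratio if it does as well as both lines. Use the meal-size line if it beats the ratio and at least equals fullness.

If fullness wins, fit interval = a + b × fullness within each genotype, and compare predicted waits at a fullness both reach. Repeat at 0.5 and 1.5 times k. If the conclusion changes, measure emptying in both genotypes before relying on it.

The scientist wrote back, "Do we actually know why the ratio does worse in those rats?"

The cause is unsettled. Food remaining from earlier meals probably makes meal size a poor guide to fullness, but the gain might just come from using every meal and not forcing proportionality. The meal-size line covers that second possibility, so include it and use the method your reserved mice support.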